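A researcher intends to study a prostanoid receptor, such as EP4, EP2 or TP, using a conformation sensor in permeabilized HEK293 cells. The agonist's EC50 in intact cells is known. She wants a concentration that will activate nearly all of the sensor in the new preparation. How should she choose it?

**Why might ten times the known EC50 be too little?**

Opening the cells lowers agonist potency at these receptors, so a dose that gives about 90% of maximum in intact cells may give only half. At EP4, reduced affinity is at least partly responsible, though its cause remains unsettled.

**How can she tell whether her preparation is affected?**

She has to measure it, since different labs get different answers. Keeping buffer, albumin and instrument constant, she gives intact and permeabilized samples ten times the intact-cell EC50 and then a saturating dose. She divides the first response by the second. The test is valid if intact cells reach roughly 90% or above and additional agonist increases neither response.

**What should she do with the answer?**

If both samples reach about 90%, she keeps her range. If the permeabilized sample hardly responds, she inspects its raw baselines before adding ligand. If it responds but clearly lags, she fits a curve spanning 0.3 to 1,000 times the intact-cell EC50 in permeabilized cells and picks a concentration on its plateau.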